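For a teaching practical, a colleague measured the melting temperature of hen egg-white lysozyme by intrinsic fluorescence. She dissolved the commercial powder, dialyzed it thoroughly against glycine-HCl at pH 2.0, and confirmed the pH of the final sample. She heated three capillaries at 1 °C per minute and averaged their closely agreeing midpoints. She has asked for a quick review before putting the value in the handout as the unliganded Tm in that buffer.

The pH of 2.0 is the detail that settles this review. Near or above neutrality, a protein can capture stray zinc or similar ions through surface histidines, carboxylates and its terminal amine, even if it is not a metalloprotein. Binding to the folded form then raises Tm without spoiling the curve. Under those conditions, I would ask to see untreated and Chelex-treated samples melted together.

In her buffer, the histidine and amino groups are protonated, as are most carboxyl groups, so they cannot appreciably bind trace metal. Thorough dialysis in acid also lets any ions released from the powder diffuse away. There is no reason to think that metal contributes to her midpoint, and I would not request a chelation step.

Her routine analysis is appropriate. The handout should give the mean and spread, along with the buffer, pH, protein concentration and heating rate. Because lysozyme's stability depends strongly on pH, students should use the same buffer when comparing their measurements with hers. The value can go in as calculated.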